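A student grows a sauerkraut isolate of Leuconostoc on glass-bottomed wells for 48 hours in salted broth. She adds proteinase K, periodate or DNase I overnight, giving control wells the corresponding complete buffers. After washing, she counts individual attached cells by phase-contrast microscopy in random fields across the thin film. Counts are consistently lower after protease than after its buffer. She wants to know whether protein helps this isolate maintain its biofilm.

Read the lower counts in the usual way, as support for a role of protein.

**Question 1. When would this kind of treatment be harder to interpret?**

Trouble arises when crystal violet stands in for biomass. Protease or periodate can deepen staining, possibly because cells loosen, stay attached and bind more dye. DNA may then be the scaffold, even in a two-day-old lactic acid bacterial film, with DNase lowering the stain despite salty spent broth.

**Question 2. Does she need to check for altered dye uptake?**

She does not, because she counted cells directly and used no dye. Fewer cells per field means a smaller attached population, and her controls already account for the buffers.

**Question 3. What should she calculate and conclude?**

She should average the fields within each well, divide treated counts by the matching control counts, and report the ratio with a confidence interval across independent cultures. A ratio reliably below one supports a role for protein in retaining or building this film. The periodate and DNase wells get the same analysis.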